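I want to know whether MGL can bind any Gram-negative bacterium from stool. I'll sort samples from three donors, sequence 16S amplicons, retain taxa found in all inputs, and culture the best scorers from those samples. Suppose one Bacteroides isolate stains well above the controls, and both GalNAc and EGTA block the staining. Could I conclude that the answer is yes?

Your pipeline rejects candidates unseen if they fall below a detection limit, which tends to lose the smallest real cases. Counting only visible mammary organoids has that weakness, as progenitors making tiny clones get recorded as empty wells. In lectin sorting, the overlooked cases are binders that show up only in positive fractions. They may well exist in your samples, and anyone cataloguing binders would need to culture them.

For that omission to mislead, however, your conclusion would have to depend on the list being complete or representative. You are asking whether at least one example exists. Your isolate would have come from stool and shown specific binding in pure culture, and no number of missed binders could undo that. Keep the filter, run the assays as planned, and if they come out that way, answer yes.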